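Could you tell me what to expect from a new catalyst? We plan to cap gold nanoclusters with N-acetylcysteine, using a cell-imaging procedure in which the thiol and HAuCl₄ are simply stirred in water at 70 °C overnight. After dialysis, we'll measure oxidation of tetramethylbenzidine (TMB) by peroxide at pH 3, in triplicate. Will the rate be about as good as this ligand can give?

You would be judging a material from a single set of growth conditions, picked by people who wanted something else from it. Optimization only improves what is being scored. Any other property may be left far below its best, and replicates will faithfully reproduce the shortfall.

An imaging procedure is scored on brightness, and yours lets the gold salt and thiol make the solution acidic. I suspect that your rate will understate what the ligand can do, which could lead you to discard a useful catalyst.

My reason is the behaviour of glutathione-capped gold. Bringing that synthesis from its natural pH of about 2 to pH 10 before heating gives roughly 30 times the activity, with little difference in size or ligand content. The mechanism hasn't been established, so I can't promise the same gain, or even the same direction, with another thiol.

A small screen should settle it. Leave one portion unadjusted, and bring others to pH 5, 8 and 10 with NaOH before they go on the heat. Glutathione needs about seven equivalents per gold to reach 10, but titrate yours, because the ligand buffers differently. Purify them identically, match the gold concentrations, and compare initial slopes at 652 nm after subtracting a cluster-free blank. Read every batch at pH 3, however alkaline its synthesis, and carry forward the fastest.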